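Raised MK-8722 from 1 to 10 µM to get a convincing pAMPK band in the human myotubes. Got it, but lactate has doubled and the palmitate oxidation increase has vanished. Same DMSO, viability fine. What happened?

My best bet is that 10 µM is impairing mitochondrial respiration off target. That would raise lactate, limit palmitate oxidation and increase pAMPK through energy stress, while glycolysis keeps the cells alive. Your 1 µM dose was probably working already, since MK-8722 activates AMPK allosterically and needs little change in Thr172 phosphorylation.

Alternatively, stronger AMPK activation could be driving enough glucose use to displace fat oxidation. To separate these:

- Measure oxygen consumption with vehicle, 1 and 10 µM at your usual treatment time. This is the quickest test, as lower basal and FCCP-stimulated rates support inhibition, whereas a fuel switch should largely preserve them.
- Without a respirometer, measure ADP/ATP or AMP/ATP. A rise at 10 µM indicates energy stress, which ATP alone can miss.
- If it's still unclear, knock down both AMPK alpha subunits. A lactate rise that persists despite good knockdown points off target.

For the next experiment, run 0.1, 0.3, 1, 3 and 10 µM, blotting pACC and pRaptor Ser792 with their totals at 30 to 60 minutes. Measure lactate and oxidation in parallel, then take the lowest dose that brings pACC near its plateau, probably around 1 µM.

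Keep BSA and serum matched between the blot and oxidation assays, because protein binding changes the free drug concentration.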